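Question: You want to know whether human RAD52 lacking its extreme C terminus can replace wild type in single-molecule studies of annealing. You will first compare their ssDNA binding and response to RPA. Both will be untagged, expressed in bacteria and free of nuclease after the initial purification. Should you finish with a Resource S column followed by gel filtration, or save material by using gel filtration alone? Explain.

Model answer: The usual objection to a shorter purification is carryover of DNA-degrading enzymes, but these samples will already be nuclease-free.

More important is that each sample consists of assemblies, and will be treated as though they were all alike. Identical chains can build structures of similar size and unequal activity. Trimming the chain may then change the average by changing how many of each structure form.

RAD52 can form open and closed rings that match by SDS-PAGE, intact mass and circular dichroism. Closed rings can bind ssDNA roughly tenfold more weakly and lack stimulation by RPA, and this deletion can enrich them. Gel filtration cannot be trusted to separate them, so you might reject a construct whose open rings anneal normally.

Take the first route. Run a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 with reductant. Not every laboratory finds both forms, so examine each preparation. Open rings should elute first, but confirm this with electron microscopy class averages, since the deletion alters charge. Gel-filter each pool separately, and judge the replacement by comparing open with open at equal ring concentrations.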